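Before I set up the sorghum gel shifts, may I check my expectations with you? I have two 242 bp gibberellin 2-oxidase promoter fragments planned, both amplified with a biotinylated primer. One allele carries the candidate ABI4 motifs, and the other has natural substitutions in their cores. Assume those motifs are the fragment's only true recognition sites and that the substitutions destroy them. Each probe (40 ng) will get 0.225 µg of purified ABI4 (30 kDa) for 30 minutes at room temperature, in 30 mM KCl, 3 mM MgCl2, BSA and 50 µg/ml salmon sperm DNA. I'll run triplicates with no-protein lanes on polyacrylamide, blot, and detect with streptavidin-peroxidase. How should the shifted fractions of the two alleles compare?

It helps to start with where the protein can go. Your 40 ng of probe is about 0.25 pmol, against 7.5 pmol of ABI4. Assuming a 20 µL reaction, that is roughly 13 nM probe and 375 nM protein, alongside 1 µg of salmon sperm DNA.

With thirtyfold excess protein in low salt, ABI4 could bind both probes regardless of sequence. However, the carrier outweighs the probe 25-fold and should take about 96% of that binding. Even if every protein molecule were active and bound to DNA, the mutant probe would average only about one protein per fragment. That ceiling allows visible background, but some protein will be inactive, free or held at real motifs in the carrier. Weak complexes also tend to dissociate during electrophoresis, returning their probe to the free band or a smear, whereas motif-bound complexes survive better. To erase the difference, nonspecific complexes would need to be nearly as abundant and durable as specific ones, which is unlikely. ABI4 has no expected affinity for biotin, and both probes carry the same label anyway.

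After separation, label can remain in the wells, transfer unevenly or saturate the detection. Your 250 fmol is a lot for streptavidin-peroxidase, so a saturated free band could exaggerate a faint mutant shift. This could distort the ratio, but should not reverse the order. Use short exposures, load less if needed, and exclude any leftover biotinylated primer from the lane total.

You should see a clearly larger shifted fraction for the allele with intact motifs, possibly as several bands if multiple sites fill. The substituted allele should remain mostly free, perhaps with a faint shift or smear, and the no-protein lanes should show no shift. The absolute fractions will depend on how active your ABI4 is, but the comparison should work as planned.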